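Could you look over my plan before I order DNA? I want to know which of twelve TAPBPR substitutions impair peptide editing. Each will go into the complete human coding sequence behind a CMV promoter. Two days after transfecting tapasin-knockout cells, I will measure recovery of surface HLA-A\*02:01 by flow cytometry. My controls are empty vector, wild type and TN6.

Order the variants as luminal domains joined to the HLA-G transmembrane domain, so they reach the cell surface. Native TAPBPR stays mostly inside, where even TN6, which cannot bind folded MHC-I, restores HLA-A2, probably by assisting immature molecules. Your defective editors could therefore look normal.

Begin with wild type and TN6 in both backbones. From the fluorescence, calculate (mutant − vector)/(wild type − vector). Expect a high TN6 score with the native anchor and almost zero with HLA-G. Test your twelve only once chimeric TN6 fails to rescue.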